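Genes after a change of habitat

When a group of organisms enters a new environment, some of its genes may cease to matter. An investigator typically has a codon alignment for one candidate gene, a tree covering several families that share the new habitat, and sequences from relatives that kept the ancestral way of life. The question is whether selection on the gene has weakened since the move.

Families that share a habitat need not share a selective regime. Because RELAX assigns all test branches one exponent, K, a dominant family can yield significant intensification (K > 1) despite relaxation (K < 1) in another. How often this happens is not established, so check each dataset.

Choose the major subclades beforehand, avoiding groups with only a few short branches. Test each against the same outside reference, excluding the other subclades from both sets, and correct for multiple testing. Keep the clade-wide summary when directions agree, and report the subclades individually when they conflict.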